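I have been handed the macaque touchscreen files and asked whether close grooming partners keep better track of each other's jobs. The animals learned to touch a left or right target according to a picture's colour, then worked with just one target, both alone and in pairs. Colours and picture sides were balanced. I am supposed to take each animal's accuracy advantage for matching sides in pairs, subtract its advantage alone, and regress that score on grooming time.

My score depends on the solo baseline, and nobody taught these animals to refrain from touching. An animal that always touches gets 50% on matching and mismatching trials, so I would be subtracting an automatic zero.

I will first compare each macaque's response rates on go and no-go trials in both conditions. If both are near one, I will request go/no-go training with rewarded withholding, then fresh sessions, before any regression. An advantage might then emerge alone, changing my supposedly social scores. Reports from other labs are mixed, so I need to test that here.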